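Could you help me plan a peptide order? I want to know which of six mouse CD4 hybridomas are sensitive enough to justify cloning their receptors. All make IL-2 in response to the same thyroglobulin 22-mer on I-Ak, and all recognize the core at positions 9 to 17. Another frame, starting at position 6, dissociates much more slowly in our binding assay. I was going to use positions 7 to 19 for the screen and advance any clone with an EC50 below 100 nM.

A screen with that peptide could reject good receptors because the reagent is weak. Position 7 is only two residues before the core's first residue, P1. It preserves the conserved backbone contacts, but native residues farther out can add severalfold to potency and raise the plateau. A clone with a 40 nM EC50 on the parent could easily miss your cutoff, and you cannot assume that all six would shift equally.

1. Make positions 5 to 19 your default. The start is P1 minus four, or P-4, and all four flanking residues should be native.
2. Keep position 6. Slow dissociation of the other frame does not establish that it competes, and its anchor may support your frame as a flank. If your frame's rate was measured on a trimmed peptide, its stability may also be understated.
3. Leave the core alone. Stronger anchors can improve binding while spoiling recognition.
4. Order 1–19, 5–19, 6–19 and 7–19 with identical terminal chemistry. Add 5–19 with glycines at 5 and 6, which separates length from side-chain effects. Expect glycines to replace a useful flank only partly. Include the original 22-mer to check your C-terminal cut against 1–19.
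5. Titrate the set together on each hybridoma, using the same presenting cells and doses that reach a plateau. Fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose).
6. Accept a shorter peptide only if it preserves both EC50 and maximum across repeated experiments. Suspect competition if removing position 6 improves activity.
7. Apply your 100 nM cutoff using one peptide that passes for all six clones, or the parent if none does.

The P-4 boundary is a cautious choice resting mainly on one epitope and one allele. Your epitope may tolerate less, and this panel will tell you before you discard any clones.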